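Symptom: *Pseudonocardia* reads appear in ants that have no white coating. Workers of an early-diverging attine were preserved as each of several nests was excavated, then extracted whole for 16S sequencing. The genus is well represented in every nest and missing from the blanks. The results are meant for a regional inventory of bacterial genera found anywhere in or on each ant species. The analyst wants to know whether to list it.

Likely cause: The ants carry the bacterium. Early-diverging attines can hold *Pseudonocardia* internally, so a visible coating is not required.

Assessment: Whole-body extracts mislead when the reads are taken as evidence of a cuticular symbiont, because gut and cuticular populations are too similar for a 97% 16S match to locate them. This inventory counts bacteria anywhere in or on the ant, so either location qualifies and a whole worker is the appropriate sample. Preservation during excavation also left no opportunity for colonization in the laboratory.

Action: Confirm the genus assignment against your usual reference database, and apply the same read depth and blank criteria that you use for every other genus. Then list *Pseudonocardia* for this ant population. Give the locality, the number of nests sampled and the number positive, and fill in the sample type as field-preserved whole workers. No dissection or further collection is needed, and the missing white coating is no reason to discard the reads.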